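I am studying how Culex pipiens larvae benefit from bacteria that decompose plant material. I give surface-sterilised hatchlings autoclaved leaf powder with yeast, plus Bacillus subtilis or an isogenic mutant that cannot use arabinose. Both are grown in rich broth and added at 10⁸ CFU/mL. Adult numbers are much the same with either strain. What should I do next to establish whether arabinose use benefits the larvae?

Lower the inoculum before you enlarge the experiment. The cells you add were nourished by broth and may feed the larvae well enough to hide the mutation. Starting with few cells makes the population depend on what it can extract from your diet.

Compare both strains at about 10³ and 10⁸ CFU/mL in one experiment, with washed cells, plated dose checks, equal food and uninoculated controls. If the parent is unreliable at 10³, move up to the lowest dose that works. Follow individually housed larvae daily for 14 days in about five independent replicates, recording adults, stalls and deaths. Also count viable bacteria in water over time and in fourth instars.

Fit a binomial model, `adult ~ strain * dose + (1 | replicate)`, with corrected comparisons within doses. Fewer adults at the low dose despite normal counts suggest a metabolic benefit, which you should confirm by complementation. Reduced counts leave poor growth or colonisation as explanations. A negative conclusion requires a low-dose interval that excludes a meaningful loss.

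Masking is untested for your organisms and pathway, so keep both doses to check it.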